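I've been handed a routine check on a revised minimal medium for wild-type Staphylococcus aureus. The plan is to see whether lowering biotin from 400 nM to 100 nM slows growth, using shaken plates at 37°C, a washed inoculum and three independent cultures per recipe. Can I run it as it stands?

This looks like judging a nutrient dispensable under the gentlest conditions, where a shortfall might never show. For that to mislead me, one culture would have to rely on a supply that falls behind when demand rises. That may be why cells left to make their own biotin can lag behind supplemented ones at 30°C, yet match them at 37°C. The effect isn't found everywhere, and would need checking locally for a biotin-free recipe.

Neither of my cultures is left to make its own, however. A few nanomolar fully supports growth, and even the leaner recipe has 100 nM. I'll go ahead at 37°C and compare exponential doubling times as usual.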